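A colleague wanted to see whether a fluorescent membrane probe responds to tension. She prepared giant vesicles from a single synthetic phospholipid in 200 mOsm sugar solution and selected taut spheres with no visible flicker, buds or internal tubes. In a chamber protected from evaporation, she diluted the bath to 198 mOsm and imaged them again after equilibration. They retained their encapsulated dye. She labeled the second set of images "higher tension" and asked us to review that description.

Her label is reasonable. Inferring tension from dilution becomes unreliable when living cells compensate for the shock. Stimulated HL-60 cells, for example, can keep their tether force and polarity at half their normal osmolarity, possibly through membrane reservoirs or volume regulation. Results vary between laboratories, so anyone taking this probe into cells should check tether force across several doses.

These vesicles, however, are bare lipid bilayers that were already taut. They have no appreciable spare membrane and no transporters to regulate their volume. Incoming water must stretch the bilayer, and the retained dye argues against rupture.

She can proceed with her usual analysis, pairing each vesicle's probe signal before and after dilution and summarizing the differences. For a rough scale, the fractional volume increase is C₀/C − 1, where C₀ and C are the initial and final osmolarities. That is about 1% here, and the fractional area increase of a sphere is about two-thirds as large. No search for a buffering threshold is needed.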